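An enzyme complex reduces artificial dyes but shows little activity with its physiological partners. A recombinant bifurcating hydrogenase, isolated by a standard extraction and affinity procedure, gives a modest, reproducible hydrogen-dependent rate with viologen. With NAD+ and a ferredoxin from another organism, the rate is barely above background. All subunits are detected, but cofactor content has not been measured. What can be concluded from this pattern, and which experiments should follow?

You can conclude only that some enzyme has a working hydrogen-activating site, because viologen can bypass the flavin and much of the electron relay. My first suspect is cofactor loss during purification, followed by an unsuitable ferredoxin.

Repeat the assay with 5 to 10 µM FMN, about 1 mM NAD+ and 20 to 30 µM ferredoxin, following 340 and 430 nm and omitting each partner in turn. Check that the ferredoxin can be reduced by another enzyme, and try the native one if possible.

Then measure iron and flavin, and check how the cells were broken. A modest dye rate may itself indicate damage, and detergent lysis can leave some multisubunit hydrogenases purifiable but barely active. If detergent was used or either cofactor is low, split a pellet and compare your extraction with cold sonication under argon in anoxic buffer with 1 mM DTT and 2 mM FMN. Repeat both assays, since better dye activity may not restore bifurcation. Persistently low iron calls for better cluster assembly during expression or reconstitution. If cofactors are complete, check assembly by gel filtration.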